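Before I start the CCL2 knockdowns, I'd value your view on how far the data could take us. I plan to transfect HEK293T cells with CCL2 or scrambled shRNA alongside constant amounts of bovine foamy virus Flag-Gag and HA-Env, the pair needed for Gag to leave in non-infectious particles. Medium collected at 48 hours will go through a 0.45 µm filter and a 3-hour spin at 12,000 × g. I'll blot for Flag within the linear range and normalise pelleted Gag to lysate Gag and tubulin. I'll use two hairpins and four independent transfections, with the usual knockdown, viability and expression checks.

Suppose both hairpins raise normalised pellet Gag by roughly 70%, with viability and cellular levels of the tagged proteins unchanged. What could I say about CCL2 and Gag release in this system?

My first question is whether 12,000 × g is enough to collect these particles, since it is well below the usual ultracentrifuge force. Foamy virus particles are roughly 100 nm across and should sediment at several hundred Svedbergs, so three hours in a small tube ought to recover a substantial share. Incomplete recovery would also apply to both arms. To create a 70% increase, knockdown would have to change particle size or aggregation considerably, and I see no reason to expect that.

Next I wonder whether the pelleted Gag could come from debris or ordinary vesicles. Filtration and unchanged viability argue against extra leakage from dying cells, and this Gag depends on Env for export, so background release should be small. It would have to rise many times over to explain the result. A Gag-only transfection would confirm the Env dependence, but I would not expect it to change the interpretation. Unchanged cellular Gag and Env also argue against a simple expression effect, while agreement between two hairpins makes an off-target explanation unlikely.

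I would therefore say that CCL2 knockdown increases the release of pelletable Gag by about 1.7-fold, supporting the conclusion that endogenous CCL2 limits bovine foamy virus-like particle release in HEK293T cells expressing Gag and Env. The measurement is net accumulation over 48 hours, so it leaves open which step is affected, whether CCL2 acts directly, and whether infectious virus behaves the same way.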